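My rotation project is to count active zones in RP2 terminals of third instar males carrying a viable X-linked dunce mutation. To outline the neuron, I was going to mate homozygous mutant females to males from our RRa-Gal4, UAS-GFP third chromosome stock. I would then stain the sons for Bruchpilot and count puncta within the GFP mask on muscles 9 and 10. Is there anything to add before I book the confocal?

The mothers need the driver too, or your masks will probably be empty. Sons inheriting it only from their fathers should show just aCC on muscle 1. A second copy reveals RP2 on muscles 2, 9 and 10.

Establish a dunce stock homozygous for the driver-GFP chromosome, and mate its females to homozygous driver males. Every son will then be mutant with two copies. Compare them with nonmutant, two-copy males.

The copy requirement has not held everywhere, so stain some one-copy and two-copy fillets for GFP and HRP before reserving long sessions.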